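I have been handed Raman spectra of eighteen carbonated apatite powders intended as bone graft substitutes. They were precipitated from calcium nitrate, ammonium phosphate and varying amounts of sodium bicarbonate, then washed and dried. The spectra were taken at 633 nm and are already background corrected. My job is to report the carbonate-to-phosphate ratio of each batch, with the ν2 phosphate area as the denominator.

Does this area need anything beyond integration? In bone it would, because the organic matrix adds a shoulder near 393 cm⁻¹ that must be neither counted as mineral nor used as a baseline anchor. There I would fit four phosphate Gaussians and an organic one, and sum only the phosphate areas. But these powders were made entirely from inorganic salts, so there is no matrix to produce that shoulder. I will draw a straight baseline between the flat regions on either side of ν2, integrate identically for every batch, and divide the carbonate area by the result.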